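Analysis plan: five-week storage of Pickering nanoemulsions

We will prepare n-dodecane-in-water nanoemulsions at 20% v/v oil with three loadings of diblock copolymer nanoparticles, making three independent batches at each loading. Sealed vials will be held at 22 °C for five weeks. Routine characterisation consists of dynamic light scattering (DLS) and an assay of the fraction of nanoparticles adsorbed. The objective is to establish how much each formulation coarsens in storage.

Coarsening will be judged from the full size distribution obtained by analytical centrifugation, with particular attention to its width. This technique separates droplets before detection. DLS observes all sizes at once, and its z-average can remain nearly constant while an emulsion broadens or becomes bimodal.

1. Each batch will be measured fresh and then weekly. We will start with 1% v/v droplets in 2 mm cells and step the speed from 500 to 4000 rpm.

2. Creaming velocities v will be converted to diameters by d = √[18ηv/(Δρa)], where η is the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. We will take the droplet density as 0.75 g/cm³. Neglecting the denser shell biases absolute sizes but is acceptable for following relative change.

3. Volume-weighted cumulative distributions will be overlaid for each batch. We will report the distribution's standard deviation, its mean, and any coarse tail or second population. Broadening beyond the scatter between replicates will count as ageing even if the mean is steady.

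4. As supporting checks, we will look for a rise in DLS polydispersity and search for large droplets by optical microscopy.

5. A matched squalane emulsion will be aged alongside. Squalane is far less soluble in water, so little change in this control, together with growth in dodecane, would support Ostwald ripening.

The highest loading will be watched closely, since smaller droplets and more free particles are expected to go with faster coarsening. A constant adsorbed fraction will not count as proof of stability, because it can persist during growth.

If centrifugation is unavailable, we will compare first and last polydispersities and report a clear rise as broadening. Where only z-averages exist, coarsening will be recorded as undetermined. The disagreement between techniques is unexplained and known from only a few related systems, so we will neither presume hidden growth nor apply a correction factor.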